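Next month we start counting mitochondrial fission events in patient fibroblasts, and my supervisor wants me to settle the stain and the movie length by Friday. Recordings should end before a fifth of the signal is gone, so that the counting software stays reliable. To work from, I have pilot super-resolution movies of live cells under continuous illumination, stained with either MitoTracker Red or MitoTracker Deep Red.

That cutoff must come from the mitochondria themselves. Dye displaced into the endoplasmic reticulum still shines, propping up or even raising whole-cell brightness, so I could choose the wrong stain and record far too long. I will rethreshold every frame, check that the masks contain only mitochondria, and plot their background-subtracted mean relative to frame one alongside the whole-cell version. The movie ends when the mitochondrial curve reaches 0.8. I will score fluorescence outside the masks and mitochondrial widening separately, and stop sooner if either climbs, because damage could distort the fission counts.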